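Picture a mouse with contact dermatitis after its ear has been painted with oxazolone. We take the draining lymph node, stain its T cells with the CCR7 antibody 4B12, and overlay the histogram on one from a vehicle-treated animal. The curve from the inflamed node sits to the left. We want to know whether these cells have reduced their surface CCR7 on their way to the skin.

The receptor may still be there, hidden from 4B12 by bound CCL19. To find out, divide cold cells from both groups before staining. Mock-wash one portion, and strip the other for about 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize straight away, wash twice and stain identically. If the dim curve moves right to join the washed control, occupancy probably explains the shift. Not every lab sees this, so first verify that CCL19 loading on ice dims your cells and that your wash reverses it harmlessly.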